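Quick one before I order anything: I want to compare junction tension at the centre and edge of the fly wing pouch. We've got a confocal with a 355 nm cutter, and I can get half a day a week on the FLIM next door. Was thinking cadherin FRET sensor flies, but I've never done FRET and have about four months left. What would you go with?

Use the laser cutter. Recoil after ablation is a standard measure of relative junction tension in the wing disc, whereas FRET could take all four months to validate, and cadherin sensors can be unreliable in fly tissues.

1. Order or borrow endogenously tagged E-cadherin-GFP flies, and practise while the stock expands.
2. Mount third instar discs of one age in Schneider's or Grace's medium, with the pouch facing the objective, and use them within about 30 minutes.
3. With a 40x or 63x objective, find the lowest power that reliably severs one junction. Bleaching leaves the vertices still, while excess power tears a hole.
4. Record five frames before the cut, then image every 0.25 to 0.5 seconds for about 20 seconds.
5. Track both vertices in Fiji and compare initial recoil velocity, aiming for 15 to 20 cuts per group, ideally one per disc.

Score radial and tangential junctions separately at the edge, since tangential ones are typically tenser and pooling could hide your effect. Avoid compartment boundaries and dividing cells, and record junction length. Recoil also depends on friction, so state that you assume it is similar between regions.

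Y-27632 treatment will confirm myosin dependence. If single cuts prove too noisy, circular cuts give tissue stress and its direction, while force inference from segmented images is better for mapping the whole pouch.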